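Dear colleague,

Two melon sprouts from one seed lot can open their seed leaves a week apart. For unknown reasons, salt may raise a phenolic compound sharply in early sprouts and barely touch it in late ones. Grind both harvests together and the rise looks modest. Any response confined to part of a sample fades when measured with the rest.

That brings me to your proposal.

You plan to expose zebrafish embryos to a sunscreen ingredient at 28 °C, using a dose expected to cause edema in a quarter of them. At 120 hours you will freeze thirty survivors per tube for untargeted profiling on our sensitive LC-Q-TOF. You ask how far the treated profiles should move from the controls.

Your tubes also hold individuals that were treated alike but may respond differently, and weak responders dilute strong ones. Swollen larvae could be your early sprouts, while their normal-looking siblings resemble controls. If only that quarter triples a metabolite, you will see a 1.5-fold rise and might report a mild effect on everyone.

You may not need thirty. One larva can give as many quality-filtered features as ten. Other labs' results are mixed, so first compare one, two and ten per tube. Unless singles clearly lose coverage or metabolites you need, score and freeze each larva separately, extract it in 500 µL of 80% isopropanol, and analyze 8–12 per condition, both swollen and normal. Save pooling for your quality-control reference.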